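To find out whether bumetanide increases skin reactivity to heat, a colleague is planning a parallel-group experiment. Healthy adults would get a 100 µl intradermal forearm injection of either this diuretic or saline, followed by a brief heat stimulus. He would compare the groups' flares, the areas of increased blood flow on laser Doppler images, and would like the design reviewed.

Most people would clear the pretreatment by looking for itch and swelling. But another diuretic, furosemide, causes neither at 1 mg in healthy forearms while roughly doubling saline's flare. Labs' findings are mixed, and bumetanide may behave differently. If it does add flare, that would masquerade as heat sensitivity.

He should first image bumetanide and saline in opposite arms without heating, and compare areas within each person. If they match, he can proceed. If they differ, he should try both solutions heated and unheated, subtracting the unheated drug-saline difference from the heated one.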